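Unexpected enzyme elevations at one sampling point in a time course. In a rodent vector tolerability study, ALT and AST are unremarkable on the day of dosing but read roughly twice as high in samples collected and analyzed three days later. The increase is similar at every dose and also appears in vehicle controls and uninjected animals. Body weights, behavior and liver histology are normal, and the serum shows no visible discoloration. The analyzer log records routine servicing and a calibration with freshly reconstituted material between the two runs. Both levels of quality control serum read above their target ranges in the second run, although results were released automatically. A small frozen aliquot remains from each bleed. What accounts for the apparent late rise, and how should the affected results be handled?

The rise is almost certainly analytical bias from the new calibration. Uninjected animals and both quality controls shifted together, which the vector cannot explain. The likeliest fault is a calibrator that was overdiluted or had lost activity, since a weak calibrator makes samples read high. A wrongly entered calibrator value or a pipetting or temperature change from servicing comes next.

1. Withdraw the second run's results and review every analyte reported since the last acceptable quality control.
2. Compare calibration factors before and after servicing, and check the entered values against the lot sheet.
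3. Recalibrate with a new, accurately reconstituted vial and run fresh controls. If they still fail, try fresh reagent, then call the engineer.
4. Only once both controls pass, thaw the aliquots and assay both bleeds together, prioritizing ALT if volume is short. ALT can decline with freezing, and the dosing-day aliquots will indicate how much.
5. If the rise disappears, report the repeat values, retaining the originals with a documented deviation. If it persists, investigate shared handling or bleeding effects.

Do not rescale the original numbers. If reanalysis fails, report that time point as invalid and rely on the concurrent controls and histology. Automatic release should also be blocked whenever quality control fails.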